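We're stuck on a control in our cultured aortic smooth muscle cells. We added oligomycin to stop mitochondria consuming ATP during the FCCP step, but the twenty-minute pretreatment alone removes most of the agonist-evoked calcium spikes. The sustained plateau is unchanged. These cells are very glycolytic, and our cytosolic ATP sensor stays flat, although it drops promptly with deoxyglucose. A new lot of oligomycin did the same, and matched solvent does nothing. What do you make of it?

This looks like a real effect on store release, with calcium entry spared. Your controls argue against global ATP depletion, leaving four candidates, in my order of preference.

1. Oligomycin is backing up the respiratory chain and raising reactive oxygen species (ROS), which can suppress IP3 receptor-dependent spikes. This may not hold in your cultures, so test oligomycin, FCCP and vehicle with and without 10 µM MitoTEMPO. Measure total ROS, since superoxide probes can miss the rise. Lower ROS with returning spikes would support it.

2. Mitochondrial potential has shifted, changing calcium uptake near IP3 receptors. Oligomycin hyperpolarizes respiring mitochondria but depolarizes those sustained by glycolytic ATP through reversed synthase. Follow 10 to 20 nM TMRM through the pretreatment. If it rises, titrate in low nanomolar FCCP to restore baseline and look for returning spikes. If it falls, try supporting respiration with 1 mM pyruvate and 2 mM glutamine.

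3. ATP has fallen locally, slowing SERCA without registering on your sensor. Compare store content using 1 to 5 µM ionomycin in calcium-free buffer, since cultured cells often lose caffeine responses. A smaller release would favour this, and shorter pretreatment should help.

4. Oligomycin is acting off target, especially at several micromolar. Find the lowest dose that blocks coupled respiration, usually 0.1 to 1 µM, and see whether spikes survive.

Run the MitoTEMPO and TMRM tests first. For the control itself, add oligomycin together with FCCP or two minutes beforehand, alongside vehicle and each drug alone. If oligomycin still removes the spikes, use FCCP alone with your sensor to check that ATP holds. Monitor pH too, because FCCP can acidify the cytosol and many ATP sensors are pH sensitive.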